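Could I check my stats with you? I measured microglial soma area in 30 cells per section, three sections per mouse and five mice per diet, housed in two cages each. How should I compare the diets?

Average the cells within each section, then the three sections within each mouse, and compare the five mouse means per diet with Welch's t-test. Report the difference with its 95% confidence interval. Treating the 450 cells per diet as independent would make the p-value far too small.

The catch is the cages. If diet was delivered through a shared hopper, the cage is strictly the experimental unit, and the t-test assumes cage mates are no more alike than other mice. I would handle that as follows:

- Fit a mixed model that includes cage. In R with lmerTest, use `lmer(log(area) ~ diet + (1|cage/mouse/section), data = d)`, with Kenward-Roger degrees of freedom. Logging helps with the usual right skew, and exponentiating the diet coefficient gives a ratio between diets.
- Expect little power with only four cages. A cage variance estimated at zero does not show that cage has no effect. If the model fits poorly, compare the two cage means per diet as a simple check.
- Plot each mouse's mean, colored by cage, over faint points for the cells. The result is more convincing if both cages on one diet sit above both on the other.

Report both analyses, and rest any firm claim about diet on the one that accounts for cage. If only the mouse-level test supports a difference, call it suggestive. For another cohort, add cages with two or three mice each, which will help far more than measuring extra cells.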